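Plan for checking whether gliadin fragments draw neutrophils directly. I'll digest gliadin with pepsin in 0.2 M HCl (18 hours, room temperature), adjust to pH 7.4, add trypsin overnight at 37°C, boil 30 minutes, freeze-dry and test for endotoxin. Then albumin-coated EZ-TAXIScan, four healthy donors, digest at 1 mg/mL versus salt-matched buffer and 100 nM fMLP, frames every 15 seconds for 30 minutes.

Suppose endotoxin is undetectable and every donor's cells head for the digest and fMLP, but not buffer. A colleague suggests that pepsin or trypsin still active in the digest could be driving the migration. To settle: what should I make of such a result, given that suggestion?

Let's follow each enzyme through the preparation, since proteases can affect neutrophils. Pepsin needs acid to work and is irreversibly denatured at pH 7.4. We hold it there overnight, boil it and then assay near neutrality, so it is not a credible source of activity.

Trypsin deserves more thought. Boiling relies on the enzyme failing to refold, and trypsin can recover from heating in acid. But we boil at about neutral pH, where autolysis, aggregation and chemical damage make the loss essentially permanent. It has already had a night to digest itself, and 30 minutes of boiling is ample. Could gliadin protect it? We have a wet mixture of peptides, with no obvious reason for substantial protection. Any surviving trace would have to generate a directional signal in every donor, amid competing peptide and albumin substrates, which is very unlikely.

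So we should read the result as showing that the digest directly attracts human neutrophils, with gliadin fragments the likeliest cause and active protease an implausible one. Salt and endotoxin are already accounted for. An enzyme-only mock digest would give your colleague a direct check, but we would expect it to behave like buffer.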